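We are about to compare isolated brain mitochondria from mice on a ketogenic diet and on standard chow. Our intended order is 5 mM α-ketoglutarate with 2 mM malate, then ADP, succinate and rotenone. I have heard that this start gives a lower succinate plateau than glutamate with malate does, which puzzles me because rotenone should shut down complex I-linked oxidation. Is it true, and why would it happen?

Yes, it is true. In mouse brain mitochondria the plateau comes out lower by about two fifths or more, rotenone notwithstanding. That start can also conceal a difference of around 20% between groups, so your diets could look equal when they are not.

Rotenone blocks complex I but leaves the earlier substrates in the chamber, and there are two plausible ways for them to interfere. Oxaloacetate is known to inhibit succinate dehydrogenase, and transamination might leave more of it when you supply α-ketoglutarate than when you supply glutamate. Or α-ketoglutarate might compete with succinate for transport into the mitochondria. A low plateau would fit either account, and replacing α-ketoglutarate with glutamate raises the rate under both.

Begin with 10 mM glutamate and 2 mM malate. One workable continuation, in EGTA-free medium, is 2 mM ADP and 10 mM pyruvate for the complex I-linked reading, then 10 mM succinate and 1.5 µM rotenone. Save α-ketoglutarate for a different run, and judge the diets on absolute plateaus from the glutamate runs, with control ratios alongside.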